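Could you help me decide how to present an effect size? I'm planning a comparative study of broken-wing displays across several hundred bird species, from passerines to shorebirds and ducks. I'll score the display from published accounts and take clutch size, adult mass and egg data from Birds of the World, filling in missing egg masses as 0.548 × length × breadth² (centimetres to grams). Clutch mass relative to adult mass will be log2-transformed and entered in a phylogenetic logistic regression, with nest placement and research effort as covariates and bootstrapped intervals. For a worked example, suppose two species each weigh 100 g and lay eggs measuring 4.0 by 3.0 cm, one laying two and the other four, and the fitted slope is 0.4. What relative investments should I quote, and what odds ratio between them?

Each egg has an estimated mass of 0.548 × 4.0 × 3.0², or 19.73 g. The two-egg clutch therefore weighs 39.5 g and the four-egg clutch 78.9 g. The latter is heavy for a 100 g bird, but eggs are formed and laid in succession, and some shorebirds make investments of that order.

The conversion coefficient deserves a check, because it assigns the same shape and density to every egg. Real values vary among species by roughly a few percent. A 5% error shifts the log2 predictor by about 0.07, which at a slope of 0.4 changes the fitted odds by about 3%. Relative clutch mass across passerines, shorebirds and ducks spans several doublings, so errors would need to reach tens of percent to distort the slope appreciably. In the worked example, the shared coefficient cancels from the ratio altogether.

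The remaining steps preserve that comparison. Dividing by the same adult mass leaves a twofold difference, and the log2 transformation gives values of −1.34 and −0.34, exactly one unit apart. Using percentages would shift both equally and change only the intercept. The logistic slope is in natural-log odds regardless of the predictor's base, so the odds ratio is exp(0.4 × 1).

The relative investments to quote are 0.39 and 0.79, or about 39% and 79% of adult mass, and the odds ratio is 1.49 for the four-egg species relative to the two-egg species. A suitable sentence is: “Each doubling of clutch mass relative to adult mass was associated with about 49% higher odds of a reported broken-wing display, accounting for nest placement, research effort and phylogeny.” Exponentiating the slope's bootstrap limits gives the accompanying interval.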